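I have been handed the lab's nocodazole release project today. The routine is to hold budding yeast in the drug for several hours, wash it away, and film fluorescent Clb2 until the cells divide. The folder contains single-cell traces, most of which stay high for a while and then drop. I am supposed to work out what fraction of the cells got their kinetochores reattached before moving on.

These traces cannot tell me that. A drop means APC/C became active, and even after washout, perhaps half or more of the exiting cells may be slipping past an unsatisfied checkpoint. For now I will write "APC/C activation, attachment unknown".

I need to film Mad2-GFP with Clb2-mCherry from G1 and score Mad2 localization just as Clb2 starts its sustained fall. Above 1.1 times the highest G1 value, I will call slippage, and below it, satisfaction. Mad2 is only a proxy, so I will cross-check against segregation of a marked chromosome.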